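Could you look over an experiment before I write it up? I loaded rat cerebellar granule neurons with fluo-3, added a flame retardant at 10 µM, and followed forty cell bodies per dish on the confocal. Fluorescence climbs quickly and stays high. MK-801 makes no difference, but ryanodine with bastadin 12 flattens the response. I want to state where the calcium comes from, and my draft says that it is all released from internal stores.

Your data show that the somatic rise depends on stores. Substantial NMDA receptor influx could still be occurring, probably in dendrites, where those receptors concentrate. Both inhibitors were read in the store-rich soma, so their agreement cannot exclude it.

First, repeat the imaging with neurites in focus. Use baseline images to draw separate masks for somata, neurites and all cellular area, and check that each responds to NMDA. Calculate background-subtracted (F − F₀)/F₀ at one and five minutes, where F₀ is that mask's baseline.

Run vehicle and 3, 10 and 30 µM compound, each without blockers, with 0.5 µM MK-801, with your store blockers, and with both treatments. Somata may reveal MK-801 sensitivity only at higher concentrations.

Then measure entry directly, because the dendritic explanation is an inference and negative images cannot settle it. Give ⁴⁵Ca with the compound for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse and count. Subtract each blocker's own control. If MK-801 removes the evoked uptake, your draft should report NMDA receptor involvement, whether direct or indirect.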